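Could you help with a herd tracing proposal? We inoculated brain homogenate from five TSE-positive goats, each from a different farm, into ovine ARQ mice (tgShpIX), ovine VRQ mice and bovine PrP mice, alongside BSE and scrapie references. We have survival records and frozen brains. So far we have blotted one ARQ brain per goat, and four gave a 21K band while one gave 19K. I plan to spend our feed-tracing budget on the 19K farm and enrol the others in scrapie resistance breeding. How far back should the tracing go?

Settle which farms need tracing first. BSE gives 21K in a minority of tgShpIX mice, and scrapie sometimes gives 19K, so any of your five assignments could be wrong.

For each goat and line, multiply the fraction of mice positive by a score for their mean survival. Use 1.00 below 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive hundreds, and 0.17 from day 600. Omit negatives lost before day 100. An isolate is BSE-like if its VRQ value is below both others.

Next, blot every positive brain separately against that line's references, counting 19K, 21K and mixed patterns. In bovine PrP mice, BSE is mostly diglycosylated, whereas scrapie-derived 19K is much less glycosylated.

Trace farms with BSE-like isolates, covering the goat's lifetime feed. Assign a farm to scrapie only when profile and blots agree. Conflicts or uniformly poor transmission leave it unresolved, so reserve some budget. The BSE pattern rests on thin evidence, is sensitive to low titre and is untested for mixtures, so check that your reference reproduces it.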